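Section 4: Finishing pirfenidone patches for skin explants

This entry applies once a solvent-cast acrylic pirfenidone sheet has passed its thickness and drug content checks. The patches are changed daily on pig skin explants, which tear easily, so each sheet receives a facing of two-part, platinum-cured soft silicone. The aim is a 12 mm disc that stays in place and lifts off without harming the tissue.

1. Dry the sheet until residual solvent is below 1%, because leftover solvent can hinder curing.
2. Knife-coat freshly mixed 1:1 silicone straight onto the cooled acrylic. Avoid transferring precured gel, which bonds weakly and can remain on the explant.
3. Apply 15–20 mg/cm², because layers near 10 cure and hold unreliably.
4. Heat the coated sheet at 80 °C for 20 minutes so that the silicone sets in place.
5. Test removal on a spare disc, since these settings are only starting points. If it smears, recheck dryness, coat weight and cure.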